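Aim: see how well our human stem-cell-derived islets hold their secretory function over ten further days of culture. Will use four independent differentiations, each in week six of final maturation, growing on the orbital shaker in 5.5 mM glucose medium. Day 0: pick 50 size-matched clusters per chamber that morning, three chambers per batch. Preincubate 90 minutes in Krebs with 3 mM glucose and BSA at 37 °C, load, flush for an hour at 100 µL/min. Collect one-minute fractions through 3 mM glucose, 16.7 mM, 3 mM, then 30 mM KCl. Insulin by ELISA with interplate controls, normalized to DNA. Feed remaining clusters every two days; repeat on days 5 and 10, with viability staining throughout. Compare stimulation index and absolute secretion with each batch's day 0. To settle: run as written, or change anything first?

Since every result is judged against day 0, I want the clusters to arrive at each perifusion in the same condition apart from age. ELISA drift is covered by the interplate controls, and each differentiation serves as its own baseline. Size matching limits differences in diffusion, while DNA normalization handles unequal loading. Growth of non-endocrine cells could lower insulin per unit DNA, but that should be modest this late in maturation and would largely drop out of the stimulation index. Viability staining should reveal substantial cell death.

The calendar concerns me more. Feeding every two days does not line up with testing every five. If you feed on days 0, 2, 4, 6 and 8, the day 5 clusters are tested about 24 hours after fresh medium and the day 10 clusters after about 48 hours. The interval before day 0 is unspecified, so at least one comparison will be mismatched.

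That matters in medium starting at only 5.5 mM glucose. Depending on culture density, the clusters could consume a substantial share over two days, leaving them effectively fasted. Recent glucose exposure affects beta cell metabolism, insulin stores and responsiveness, so you could see an apparent improvement on day 5, or a decline by day 10, that really reflects the last feed.

Would the preincubation and flush erase this? Two and a half hours in 3 mM glucose should wash out insulin and settle basal release, but I would not trust it to reverse a day of metabolic adaptation. Nor is the stimulation index protected, because basal and stimulated secretion need not shift proportionally. KCl bypasses glucose metabolism, so it cannot correct the difference either.

I would make one change before running: give a complete medium change at a fixed interval, say 24 hours, before every perifusion, including day 0, using the same volume per cluster. I am sure the current intervals are mismatched, and moderately confident that the resulting risk is large enough to distort your time course.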